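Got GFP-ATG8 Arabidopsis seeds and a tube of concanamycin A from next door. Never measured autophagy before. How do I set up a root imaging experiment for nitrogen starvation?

Compare roots with and without nitrogen, each with concanamycin A or DMSO. The drug preserves autophagic bodies in the vacuole so you can count them.

- Sterilise seeds, stratify for two days at 4°C, and grow vertically on half-strength MS with 1% sucrose for five to seven days.
- Rinse and transfer to liquid medium with or without nitrogen, keeping sucrose in both.
- Add 1 µM concanamycin A (it's toxic, so wear gloves) or DMSO for 12 to 16 hours, shaking gently in dim light.
- If available, pilot a few exposure times alongside atg5 or atg7 seedlings carrying the same reporter. Drug-induced dots in these mutants aren't autophagic, so pick a time when only wild type gains them.
- Image elongation zone vacuoles by confocal at 488 nm, using fixed settings and about ten roots per condition.

Expect the most jiggling vacuolar dots in starved, treated roots. If there are few, starve for another day before dosing and try fresh drug. Mount with tape spacers, since squashing stresses roots.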